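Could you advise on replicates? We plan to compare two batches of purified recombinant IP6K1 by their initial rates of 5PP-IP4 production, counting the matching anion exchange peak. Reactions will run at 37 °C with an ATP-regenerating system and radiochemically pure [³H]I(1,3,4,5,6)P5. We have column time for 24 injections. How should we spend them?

Most people would worry about ADP building up, but your regenerating system takes care of that.

What caught my eye was that position on the column is your only identification. When related compounds emerge together, the expected one is credited with them all. In labeled cell extracts, this appears to inflate 5PP-IP4: the peak falls strongly without IP6 kinases, but an unidentified portion stays.

That requires a source of other labeled compounds, which a cell's inositol metabolism amply provides. Your tubes contain one pure labeled substrate and one purified enzyme, in the very reaction used to make the 5PP-IP4 standard. You can read the peak as product.

Spend all 24 injections on the comparison, with three independent reactions per batch and four early time points each. Fit the linear slopes, divide by the amount of enzyme, and compare the batches.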